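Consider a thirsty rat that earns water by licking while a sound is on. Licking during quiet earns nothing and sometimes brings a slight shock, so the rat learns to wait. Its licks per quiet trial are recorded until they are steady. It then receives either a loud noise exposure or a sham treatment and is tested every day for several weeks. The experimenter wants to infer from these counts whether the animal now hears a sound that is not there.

Silent licking depends on both what a rat hears and what it expects licking to cost. A rise above baseline therefore points to perception only if the cost stays constant. Removing shock lowers that cost, so even shams cross the cutoff. Heavy punishment, however, could teach rats to treat tinnitus as silence. It follows that shock should be limited and identical before and after exposure, shams included. Use the lowest effective current on at most half of silent licks, capped at ten shocks per session. Tinnitus-like licking can survive this, and stable shams confirm that the cutoff still holds.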